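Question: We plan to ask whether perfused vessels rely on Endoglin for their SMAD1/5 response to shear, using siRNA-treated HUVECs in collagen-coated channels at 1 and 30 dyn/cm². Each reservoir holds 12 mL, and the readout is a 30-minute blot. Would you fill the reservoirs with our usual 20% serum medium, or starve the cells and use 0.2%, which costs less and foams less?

Best answer: Your cheaper option dilutes the very material that your protein works on. A molecule that helps a receptor find its ligand can seem vital during a shortage and be dispensable otherwise.

Serum is your source of BMP9, which Endoglin helps deliver to ALK1. A hundredfold cut takes it from above ALK1's half-maximal concentration to below it. This is probably why starved cells exaggerate the need for Endoglin, and you would risk extending that need to vessels full of blood.

Use 20%, without starvation, for flow and static slides alike, and add a 24-hour harvest. Expect knockdown to blunt the 30-minute response in 0.2% serum but leave it apparently intact in 20%. After a day in 20%, it raises pSMAD1/5 at both shears, which neither short experiment would reveal. Base your claim on knockdown versus control in full serum at both times.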